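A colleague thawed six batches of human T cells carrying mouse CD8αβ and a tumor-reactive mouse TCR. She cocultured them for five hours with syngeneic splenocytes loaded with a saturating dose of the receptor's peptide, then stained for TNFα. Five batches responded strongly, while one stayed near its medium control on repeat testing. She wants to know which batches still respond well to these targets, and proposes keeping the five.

Her reading is sound. TNFα can mislead when a TCR is being cleared of self-reactivity, because the sparse antigen on normal cells may provoke degranulation with little cytokine. That question requires CD107a. Here, however, the splenocytes carried a saturating dose of the matching peptide, so scarce antigen cannot explain the quiet batch. The strong responses in the other batches also show that the targets and the stain worked. TNFα is adequate for this check. She should keep the five responsive batches and replace the sixth.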